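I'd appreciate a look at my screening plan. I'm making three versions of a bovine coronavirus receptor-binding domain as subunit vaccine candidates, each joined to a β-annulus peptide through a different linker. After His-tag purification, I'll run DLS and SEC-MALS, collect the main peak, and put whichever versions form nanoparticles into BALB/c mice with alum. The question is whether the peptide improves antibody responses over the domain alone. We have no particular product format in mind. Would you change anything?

Yes. Remove the nanoparticle requirement and skip the peak collection. A β-annulus fusion of one viral receptor-binding domain reads as predominantly monomeric on both your instruments and still gives mice substantially higher titers and stronger neutralization. Your screen would throw it away. That gain can't be assumed for your domain and formulation, so test it as follows.

1. Admit every version that is pure, soluble and correctly folded. Keep the DLS and SEC-MALS results as a description of the material, with no pass mark for size.

2. Formulate the affinity-purified protein after buffer exchange. The source of the benefit is unsettled. It could be weak, reversible association in tissue, but it could also be a small population of stable aggregates, which collecting a monomer peak would remove.

3. Prepare the unfused control with the same domain boundaries, His tag and purification. Bring endotoxin to comparable low levels, and use the same antigen dose and amount of alum.

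4. Assign about six mice to each protein, or about 24 if all three fusions qualify. That may be more than you planned, and there has been no head-to-head test of this selection strategy, but it answers your question directly.

5. Compare binding titers and neutralization after the prime and again after the boost. A difference shows a benefit without identifying its mechanism.

6. Don't shorten the list with receptor kinetics or imaging. The known fusion dissociates from receptor a little more slowly and persists longer in lymph nodes, but neither is a validated way to rank constructs. Its node signal can even lag the control at one day before exceeding it at three.

7. If fusion and control both fail, saturate or scatter badly, adjust the conditions and run them again. Otherwise, drop any version for which the data exclude a useful gain. Confirm a clear winner with an independent batch and make it your lead, repeating the comparison after any purification change.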